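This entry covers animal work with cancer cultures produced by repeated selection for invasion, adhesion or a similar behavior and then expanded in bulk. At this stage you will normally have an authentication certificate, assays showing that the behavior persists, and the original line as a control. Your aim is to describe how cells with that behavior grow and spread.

1. Identify a heritable marker, such as DNA content, that separates selected from parental-like cells. Both can coexist for months behind a stable phenotype.
2. Measure their proportions in the injected batch, because cultures drift.
3. Repeat the measurement in every tumor and metastasis, excluding host cells, and compare with that baseline. Leftover parental-like cells can produce nearly all the growth without tumor size revealing it.
4. Verify ancestry with another marker, since ploidy can change.
5. Credit only the populations recovered. A depleted population was disadvantaged here but might still grow alone.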